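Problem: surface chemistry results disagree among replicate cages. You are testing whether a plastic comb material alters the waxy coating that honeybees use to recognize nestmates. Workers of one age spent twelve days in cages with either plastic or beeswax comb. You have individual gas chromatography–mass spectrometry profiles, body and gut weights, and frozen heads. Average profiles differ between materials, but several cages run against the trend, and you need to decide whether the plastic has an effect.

Likely cause: Caged workers mature at different rates. After about a week, anywhere from none to over half of a cage may carry forager-like hydrocarbons. Averaging by material confuses that mixture with an effect of the comb.

Check: Profile nurses with pollen-filled guts and returning pollen foragers from the source hives. Divide each hydrocarbon peak area by that bee's total hydrocarbon area. Cluster all bees using Euclidean distances and Ward's criterion, label clusters from the references, and inspect a Bray–Curtis ordination. Because comb could itself alter surface chemistry, confirm the labels independently. Score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed). Forager-like bees should average lower scores and lighter bodies and guts.

Remedy: Tabulate states by cage, then compare materials with state and run batch as fixed effects and cage nested in colony as random effects. Also test whether material predicts state in a binomial mixed model. If it does, adjustment removes part of the real effect, so report both versions. The gain from adjusting has not been tested directly, but comparing the fits shows whether your conclusion depends on it.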